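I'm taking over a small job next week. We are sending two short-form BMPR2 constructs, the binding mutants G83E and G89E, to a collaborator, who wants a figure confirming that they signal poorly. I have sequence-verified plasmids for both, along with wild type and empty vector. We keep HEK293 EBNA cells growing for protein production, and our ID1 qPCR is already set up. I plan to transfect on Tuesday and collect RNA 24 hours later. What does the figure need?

Above all, I need wild type and empty vector in the same transfection as the mutants, since those two define what poor signalling means. I'll use equal amounts of DNA and triplicate wells. The short form signals without added ligand, so there is no stimulation step.

Are the production cells good enough? They would worry me if I wanted to call a variant normal. A variant can show no clear defect by qPCR in EBNA cells and still fail a reporter assay in another line, so a pass needs confirming in disease-relevant cells. But my two constructs are known severe binding mutants, and I'm only being asked to show their loss of activity. They signal poorly in EBNA cells, as they do in liver and endothelial lines. A second host or a dose series would add nothing to this job.

I'll normalise ID1 to our reference gene and plot each mutant as (mutant − empty vector)/(wild type − empty vector), using linear expression values. Tuesday's transfection goes ahead in EBNA cells as planned.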